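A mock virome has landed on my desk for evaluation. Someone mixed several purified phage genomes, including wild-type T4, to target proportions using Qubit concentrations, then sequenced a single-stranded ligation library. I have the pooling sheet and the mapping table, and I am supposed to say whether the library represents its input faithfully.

First I need the real input. T4's DNA is hydroxymethylated and glucosylated, and Qubit seems to miss about two-thirds of it. Ligation recovers it reasonably, so roughly two to three and a half times a small target share would be unsurprising. Near-disappearance is what multiple displacement amplification causes.

I'll triple T4's listed mass, leave ordinary genomes unchanged, and divide each by the new total. An excess matching those shares points to quantification error, which the sheet alone would disguise as library bias. Tripling is tentative, so I'll compare absorbance-to-Qubit ratios across clean stocks.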